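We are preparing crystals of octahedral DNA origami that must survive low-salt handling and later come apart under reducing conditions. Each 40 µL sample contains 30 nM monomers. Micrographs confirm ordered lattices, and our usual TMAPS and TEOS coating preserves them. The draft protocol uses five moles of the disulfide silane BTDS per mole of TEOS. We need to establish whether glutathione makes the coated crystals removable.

The primary preparation will omit TEOS. Although BTDS supplies about 91% of the blend's silicon, we expect those crystals to resist glutathione, probably because TEOS forms an uncleavable network before much BTDS is incorporated.

We will shake each sample with 0.75 µL of TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C. We will add about 1.9 µL of undiluted BTDS, warm stepwise to room temperature over about eight hours, and shake overnight.

Aliquots will spend three hours with or without fresh 10 mM glutathione. After washing, they will spend at least three hours in magnesium-free Tris-acetate-EDTA, beside bare and TEOS-coated controls. Success requires that electron microscopy show disassembly of only the bare and reduced BTDS crystals. If unreduced BTDS crystals fail, we will increase dose and time to offset their slower coating growth.

Evidence against blends is narrow, the mechanism is inferred, and laboratories disagree. We will therefore put the draft blend through the same challenge.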